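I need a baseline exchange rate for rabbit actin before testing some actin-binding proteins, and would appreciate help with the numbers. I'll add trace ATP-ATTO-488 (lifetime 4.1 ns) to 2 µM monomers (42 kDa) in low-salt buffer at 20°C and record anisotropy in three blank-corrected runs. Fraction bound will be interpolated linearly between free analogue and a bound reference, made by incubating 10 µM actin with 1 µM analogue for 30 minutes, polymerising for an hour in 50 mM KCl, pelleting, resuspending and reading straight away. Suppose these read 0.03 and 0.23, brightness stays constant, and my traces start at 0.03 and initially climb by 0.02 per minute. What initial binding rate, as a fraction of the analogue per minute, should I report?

Your calibration spans 0.20, so the slope converts to 0.02/0.20, or 0.10 per minute. Constant brightness makes that linear interpolation valid.

The main question is whether filaments can stand in for monomers, since they tumble much more slowly. A hydrated 42 kDa monomer has a rotational correlation time of roughly 20 to 25 ns, already long compared with the 4.1 ns lifetime. By the Perrin relation, it retains about 85% of the immobilised anisotropy. With similar local dye motion, its bound value would be around 0.195, giving 0.12 per minute. A twofold error would need a monomer value of 0.13, requiring much freer dye motion, which nothing here suggests.

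Free analogue in the reference would bias it the other way, but pelleting removes most of that, and reading promptly limits release through depolymerisation.

I would report an initial binding rate of about 0.10 of the analogue per minute, stating that it is calibrated against filament-bound analogue and may be low by roughly 15 to 20%. That is a sound baseline for your comparisons, though it is an apparent binding rate under these conditions and not itself the nucleotide dissociation constant.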